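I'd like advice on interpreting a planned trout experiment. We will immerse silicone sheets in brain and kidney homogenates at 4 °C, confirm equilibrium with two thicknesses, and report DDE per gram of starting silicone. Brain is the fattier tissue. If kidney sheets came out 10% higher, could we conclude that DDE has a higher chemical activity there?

Not until you know where in each sheet the DDE was held. A measurement that pools two compartments exaggerates the one you name, and unequal pooling can create a difference between samples. Microbiologists face this when they count protein protected from a protease as injected into cells. Engulfed bacteria shelter protein too, so a cell line that swallows more may merely appear to receive more injection.

Your second compartment is lipid absorbed by the silicone. If kidney sheets take up more, its dissolved DDE could explain much of your excess.

Brain's fattiness is no reassurance. In marine mammals, uptake doesn't follow lipid content, and limited evidence puts brain near 0.3% of sheet weight and kidney near 0.6%. Trout need their own measurements, but allow for twofold differences or more. Weigh every sheet on a microbalance beforehand and after wiping, rinsing and drying. Divide its concentration by 1 + Kf, using its own fractional gain f and DDE's lipid/silicone partition coefficient K. A real excess should survive that correction within each fish.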